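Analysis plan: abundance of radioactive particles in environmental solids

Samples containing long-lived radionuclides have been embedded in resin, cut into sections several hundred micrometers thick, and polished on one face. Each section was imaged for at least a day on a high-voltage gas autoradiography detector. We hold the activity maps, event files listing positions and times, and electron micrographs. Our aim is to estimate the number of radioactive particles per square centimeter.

A spot will enter the particle count only if its signal is steady over time. In sections thicker than about 100 µm, surface air pockets can create weak, nonradioactive spots, so counting everything above background could inflate abundance. Spectra cannot reliably identify these spots, and they follow the section when it is moved.

We will divide each complete acquisition into 25 equal intervals and plot the fraction of each spot's counts in every interval, whatever its brightness. A flat profile indicates a long-lived source. A rise over roughly 4–10 hours followed by a plateau suggests an air pocket, while fading suggests dust or electronic discharge.

To allow for noise, we will calculate χ² = Σ(n − m)²/m from the raw interval counts n and their mean m, merging intervals until m exceeds five. Degrees of freedom will equal the number of intervals minus one. Flat profiles with few counts will remain unresolved.

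We will check the micrographs for voids and map the elements at steady spots. Steady sources, probable artifacts, and unresolved spots will be reported separately, with section thickness.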